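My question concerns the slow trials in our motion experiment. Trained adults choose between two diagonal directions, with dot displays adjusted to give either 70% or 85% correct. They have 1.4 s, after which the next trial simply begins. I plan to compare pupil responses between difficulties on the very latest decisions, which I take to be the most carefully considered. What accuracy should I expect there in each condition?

Expect close to 50% in both. People who know when a trial ends can relax their criterion continuously as that moment nears, without any punishment for missing it. They therefore nearly always answer, but their latest decisions have the least support. Accuracy declines gradually instead of reaching an above-chance plateau, and the easy condition loses its advantage.

This has not appeared consistently across laboratories, so test it before interpreting the pupils. For each condition, tally unanswered trials and extend a logistic fit of post-peak accuracy to 1.4 s. Look for rare misses, a steep fall and a near-chance endpoint together.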